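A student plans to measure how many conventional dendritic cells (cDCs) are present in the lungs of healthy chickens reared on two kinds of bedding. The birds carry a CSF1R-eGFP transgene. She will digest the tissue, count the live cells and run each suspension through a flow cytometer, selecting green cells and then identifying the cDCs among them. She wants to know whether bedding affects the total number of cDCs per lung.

**1. How does a cell come to be counted, and what could be missed?**

A cell enters her count only if it is green enough to pass the first gate. A cDC with little or no fluorescence is discarded, and nothing inside the gate reveals the loss. This happens, for unknown reasons, in the spleen of unchallenged birds of one CSF1R-eGFP line. In lung it is a risk, and neither its presence nor its size can be assumed.

**2. How can she count cDCs without depending on eGFP?**

She can use two independent markers, starting from the spleen recipe. Stain for 30 minutes on ice with anti-FLT3 (ROS-AV184) at 0.1 µg/ml and XCL1-AF647, which detects XCR1, at 0.2 µg/ml. Detect the anti-FLT3 with goat anti-mouse IgG1-PE at 1/2000. Exclude dead cells with SYTOX Blue (1 mM stock, diluted 1/4000), because XCL1 can bind dead cells that lack its receptor.

Acquire without an eGFP threshold and plot FLT3 against XCR1 for all live singlets. Keep the FLT3-high XCR1-positive cluster, confirming its boundaries with fluorescence-minus-one controls made from lung. Weak FLT3 staining is not enough, since some macrophage-like cells show it. Then split the cluster by eGFP and count both fractions in every bird. The total per lung is the whole cluster's fraction of live singlets multiplied by the live cells recovered.

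**3. What if she has to keep her original gate?**

She should first stain about three reporter birds per bedding group and a wild-type control, again acquiring without an eGFP threshold. She should count any cDCs outside her usual gate and confirm that they are MHCII-high and negative for the macrophage marker MRC1L-B. She may keep the green gate only if the loss is negligible in both groups. Otherwise, she should gate on FLT3 and XCR1 first.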